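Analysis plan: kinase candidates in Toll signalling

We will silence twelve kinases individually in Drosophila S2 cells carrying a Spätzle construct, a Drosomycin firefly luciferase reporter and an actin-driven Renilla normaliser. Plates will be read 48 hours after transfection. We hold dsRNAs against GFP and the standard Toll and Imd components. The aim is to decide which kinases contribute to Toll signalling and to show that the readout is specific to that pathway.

Spätzle-induced Drosomycin reporter activity in S2 cells requires Relish as well as Dorsal, although PGRP-LC, Imd, Tab2 and Kenny are dispensable. Using Relish as a negative control would therefore make a sound assay look nonspecific.

We will judge specificity upstream. Relative to induced and uninduced GFP dsRNA wells, MyD88 knockdown should remove most induction, while Kenny knockdown should preserve it. No kinase will be assigned to Imd merely because its knockdown resembles that of Relish. Since findings differ between laboratories, we will first test these control knockdowns, including Relish and Dorsal, in our stock.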